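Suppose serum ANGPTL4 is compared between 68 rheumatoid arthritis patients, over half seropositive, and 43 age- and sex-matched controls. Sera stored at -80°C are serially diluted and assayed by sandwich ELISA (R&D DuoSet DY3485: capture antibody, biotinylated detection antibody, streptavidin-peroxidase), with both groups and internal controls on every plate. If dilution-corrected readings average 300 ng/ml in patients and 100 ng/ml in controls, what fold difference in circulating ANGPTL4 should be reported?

The arithmetic gives me threefold, but I need to ask whether the signal means the same thing in both groups. A sandwich ELISA counts anything that links the capture antibody to the detection antibody. Over half of these patients are seropositive, so many will have rheumatoid factor, typically a multivalent IgM that binds IgG Fc and can cross-react with animal IgG. It could bridge the two antibodies with no ANGPTL4 present, and it would do so mainly in the patient group.

Could that account for an extra 200 ng/ml? Rheumatoid factor can circulate at roughly tens to hundreds of micrograms per millilitre, hundreds of times the analyte concentration or more, so even inefficient bridging could be enough. If half the patients read a spurious 400 ng/ml above a true 100, I would get exactly this mean. A DuoSet is a basic research antibody pair, and no blocker for such interference is described here.

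I don't think the controls protect me. Sharing plates deals with plate variation, while this interference belongs to individual sera. Serial dilution might expose it through poor parallelism, but it needn't remove it, and dilution correction multiplies any remaining false signal.

So I would not report a fold difference in circulating ANGPTL4 yet. The readings differ threefold, but I expect much, possibly all, of the excess to be antibody interference. I would reassay both groups with excess nonimmune IgG from the assay antibodies' host species or a heterophilic blocker, checking that spiked ANGPTL4 is still recovered. I would also run the high sera with an irrelevant capture antibody from the same species and compare readings with rheumatoid factor titres. The highest patient values will probably fall sharply towards the controls, and only the difference that survives effective blocking should be reported.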